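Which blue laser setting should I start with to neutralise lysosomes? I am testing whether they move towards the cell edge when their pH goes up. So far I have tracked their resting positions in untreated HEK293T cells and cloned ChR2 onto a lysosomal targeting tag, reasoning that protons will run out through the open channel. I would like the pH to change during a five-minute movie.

Replace ChR2 with lysosomal NpHR3.0, a chloride pump, and stimulate at 594 nm. Your untreated cells have working V-ATPase, and under that condition ChR2 makes lysosomes more acidic. Its proton leak produces a net pH rise only once the pump is blocked, so you would be tracking movement after the opposite perturbation.

Coexpress lysosomal pHluorin, image it with dim 488 nm light, and confirm brightening over one to three minutes before scoring positions. Choose the lowest effective yellow power at which cells carrying only the tag and reporter remain flat.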